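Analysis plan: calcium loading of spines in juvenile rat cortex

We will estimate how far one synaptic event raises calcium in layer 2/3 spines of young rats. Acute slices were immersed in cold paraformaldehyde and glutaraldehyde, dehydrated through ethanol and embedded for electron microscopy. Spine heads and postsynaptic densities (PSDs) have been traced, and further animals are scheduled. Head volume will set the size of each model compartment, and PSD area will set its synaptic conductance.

Heads and PSDs will be calibrated separately before modeling. This preparation can leave heads with little more than half the volume they have after high-pressure freezing, while PSDs keep their size. Raw volumes would then exaggerate calcium concentration changes about 1.8-fold. Enlarging everything together would instead overstate PSD areas and conductances by about half, and a whole-tissue factor could miss both structures.

1. We will divide slices from each remaining rat between our chemical protocol and high-pressure freezing with freeze-substitution. Freezing will follow within minutes of dissection, with layer, resin and section orientation matched.

2. We will sample roughly 300 random head profiles per condition, requiring a PSD, an apposed vesicle-filled bouton and no mitochondria. For each, we will record cross-sectional area and curved PSD length.

3. We will find the multiplier k for fixed head areas that minimizes χ² against the frozen distribution. Assuming isotropic shrinkage, the linear factor is S = √k. PSD lengths will receive their own comparison.

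4. We will multiply head lengths and diameters by S, head areas by S² and head volumes by S³. Pending calibration, these factors will be 1.22, 1.49 and 1.81, with a factor of 1 for PSDs. Necks will not receive the head factor.

5. We will check that the rescaled and frozen distributions overlap throughout, rejecting a single head factor if they do not. We will also compare estimates between rats and report simulations with and without correction.

The provisional values rest on limited evidence from young mouse cortex, and findings differ between laboratories, so our rat calibration will take precedence. It will apply only to this processing sequence. Because slicing can cause swelling, we will describe the corrected dimensions as near-native.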